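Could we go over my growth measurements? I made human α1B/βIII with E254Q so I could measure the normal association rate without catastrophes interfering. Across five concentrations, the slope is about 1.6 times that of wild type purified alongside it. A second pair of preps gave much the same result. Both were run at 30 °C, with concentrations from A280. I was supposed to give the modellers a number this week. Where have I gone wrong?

Your measurements are probably fine. The faulty step is assuming that E254Q is wild type without catastrophes. Although the substitution is small, pure E254Q grows and nucleates too fast and tends to curve. Residue 254 of α-tubulin sits at the longitudinal interface between dimers, so changing it can alter how incoming subunits bind, and blocking hydrolysis can also change the tip they bind to. Your 1.6-fold difference is likely to be a real property of the mutant, although these data cannot say which mechanism is responsible.

The number for the modellers is your wild-type slope, which you already have. Catastrophes shorten growth episodes, but you can still measure speed within them. Fit plus-end speed during growth against concentration, leaving the intercept free. For 13 protofilaments there are about 1,625 dimers per micrometre, so multiply a slope in µm/min/µM by 27 to get dimers per second per µM per end, or by 29 for 14 protofilaments.

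Before sending it, check the one plausible systematic error: A280 counts inactive tubulin and free nucleotide too. If wild type consistently loses more activity during purification, its slope will be too low in both preps. Confirm that you used matched blanks and measured after the clarifying spin, then run equal nominal amounts on a Coomassie gel. To compare active fractions, polymerize both at about 10 µM with GMPCPP, pellet warm, and compare supernatants and pellets. Wild type would need to be only about 60% as active to explain the whole gap, which should be obvious. If it is, correct the concentrations provisionally and repeat with freshly cycled protein.

Otherwise, send the wild-type value this week as an apparent association rate constant for α1B/βIII at 30 °C, with the buffer, both prep values and their confidence intervals. State that it is per microtubule end, since many models use rates per protofilament. List E254Q separately as a mutant measurement, and include the raw speeds so that they can fit their model directly.

If you later need a stable GTP-cap mimic, start with 20% E254Q and 80% E254N. Mixing probably stops one small distortion from repeating throughout the lattice. Tune the ratio to wild-type growth speed, then check nucleation, straightness and uniform EB3 binding. Because its speed is tuned, the mixture cannot give you an independent association rate.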